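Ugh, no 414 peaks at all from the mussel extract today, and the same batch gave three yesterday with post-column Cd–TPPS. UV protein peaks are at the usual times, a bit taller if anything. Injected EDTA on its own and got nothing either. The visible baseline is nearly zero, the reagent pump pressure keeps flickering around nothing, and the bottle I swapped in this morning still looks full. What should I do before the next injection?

Reprime the reagent pump, which most likely drew in air during the bottle swap. The missing pressure, full bottle and near-zero baseline all say that Cd–TPPS isn't reaching the detector. Your UV peaks suggest the extract and column are fine, and they'd be taller without reagent dilution if UV is measured after the mixing tee.

1. Stop the reagent pump. Check that the inlet is submerged, the cap is vented, any valve is open and the inlet fittings are tight.
2. Open the purge valve and draw reagent through with a syringe until no bubbles appear, then purge for a few minutes. Collect everything as cadmium waste.
3. Close the valve and restart at the usual flow. Look for steady pressure, and confirm delivery by timing a collected volume.
4. Wait for the visible baseline to settle at yesterday's level.
5. Inject EDTA, and go back to the extract only once that gives its 414 nm peak.

If liquid is hard to draw, look for a kinked line or blocked inlet filter. If it draws freely but won't pump, suspect a stuck check valve: flush with water and then isopropanol to waste, and clean or replace it if needed.

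Keep the extract cold and capped meanwhile. Degassing each new bottle and priming after the swap should prevent a repeat.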